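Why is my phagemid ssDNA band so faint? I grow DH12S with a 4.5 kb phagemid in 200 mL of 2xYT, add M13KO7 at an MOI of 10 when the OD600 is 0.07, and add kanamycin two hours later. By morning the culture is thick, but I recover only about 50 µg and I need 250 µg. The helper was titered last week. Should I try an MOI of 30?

Wait until OD600 is about 0.6 before infecting. In this system, the cells infected at the start set the yield, however thick the culture becomes, so waiting should give you several times more. At MOI 10 you already reach nearly every cell, and tripling it gains nothing. Use MOI 3–5, which is about 3–5 × 10¹¹ pfu for your flask. Do not dilute afterward, as that can abolish production. Reports from other labs vary, so confirm this by infecting small cultures at both densities with one MOI and comparing equal volumes on a gel.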